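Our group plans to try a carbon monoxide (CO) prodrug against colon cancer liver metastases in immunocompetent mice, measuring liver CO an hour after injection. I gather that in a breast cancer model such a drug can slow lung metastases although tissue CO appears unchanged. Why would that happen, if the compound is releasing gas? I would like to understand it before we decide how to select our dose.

Most likely, the mice's own CO, which varies by 1–2 pmol/mg between animals, obscures a small, short-lived contribution. Sampling time, handling losses or assay background could also account for it. That pattern comes from lungs in the breast cancer model, so check your livers early and at one hour, with a tissue-free blank and a CO-spiked homogenate. Use CO as support only if those controls pass and it follows response across doses. Meanwhile, select a tolerated dose that slows tumor growth against its matched CO-depleted product, without demanding a rise.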